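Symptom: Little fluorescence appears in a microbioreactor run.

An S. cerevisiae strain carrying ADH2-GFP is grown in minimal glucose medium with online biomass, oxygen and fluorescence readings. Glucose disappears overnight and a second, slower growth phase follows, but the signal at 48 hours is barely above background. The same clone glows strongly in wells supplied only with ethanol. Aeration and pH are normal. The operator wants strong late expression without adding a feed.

Likely cause: The promoter is poorly suited to the process. The bright wells show that the construct and detector work, but they do not predict expression in cells that have passed from glucose to their own ethanol. In minimal medium, ADH2 can fall short by well over tenfold after that shift.

Remedy: Rebuild with SSA1 for a 48-hour run, or HXT7 for a 24-hour run. Both rise through the transition and peak at about those times. Integrate each reporter at one locus with the same terminator, and run them in buffered production medium beside ADH2, TEF1 and GFP-free controls. Confirm the shift with glucose and ethanol assays from spare wells. Compare fluorescence per unit biomass against the GFP-free wells, and select for a quiet start and high output during production.

Verification: SSA1 has only slender reporter evidence behind it and can leak under stress, so check growth and titre with the real gene behind your two best promoters. Reassess ADH2 if you move to rich medium or ethanol feeding.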